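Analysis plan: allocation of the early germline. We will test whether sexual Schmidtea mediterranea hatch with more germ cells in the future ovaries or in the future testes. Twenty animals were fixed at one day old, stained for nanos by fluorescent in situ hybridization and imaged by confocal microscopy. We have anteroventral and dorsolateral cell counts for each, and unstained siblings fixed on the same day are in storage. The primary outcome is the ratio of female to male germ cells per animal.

The ratio will be based on cells expressing both nanos and piwi-1. At this age, roughly 60% of anteroventral nanos-positive cells lack piwi-1 and are probably somatic, whereas essentially all dorsolateral ones express it. The error therefore does not cancel, and raw counts would inflate the ratio about 2.5-fold.

We will stain the stored siblings for both transcripts with DAPI, exclude the eyes and require both signals around one nucleus in single optical sections. A specimen will qualify only if its dorsolateral nanos-positive cells and the neoblasts at scoring depth show clear piwi-1. We will not define germ cells by klf4l, which labels only a little over half of the female ones.

Each original animal's ratio will be estimated as:

Ratio = (anteroventral nanos count × F) / (dorsolateral nanos count × M)

F and M are the respective fractions of nanos-positive cells coexpressing piwi-1 in siblings. Confidence intervals will come from resampling whole animals in both sets. Should staining fail, we will use F = 0.4 and M = 1.0 and call the ratios provisional, since these defaults rest on limited evidence.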